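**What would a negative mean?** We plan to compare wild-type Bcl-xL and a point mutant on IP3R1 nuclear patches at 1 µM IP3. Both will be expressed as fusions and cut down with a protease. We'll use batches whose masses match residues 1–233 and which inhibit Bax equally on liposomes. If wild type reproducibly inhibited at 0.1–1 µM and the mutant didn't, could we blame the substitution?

**Best answer:** Many would first suspect a misfolded mutant, but equal activity against Bax makes that unlikely.

The cutting step interests me more, because a protein that loses the part linking it to its surroundings can look inactive while remaining well folded. Bcl-xL without its C-terminal anchor stops inhibiting IP3R1 at these doses, even though purified Bcl-2 survives the equivalent deletion. Accidental clipping could therefore masquerade as a mutant phenotype.

That explanation requires some of the native chain to be missing. Residues 1–233 are the whole of human Bcl-xL, so your accepted batches will have lost only the fusion partner, and both will carry their anchors.

Go ahead with the comparison as designed. Given that outcome, you could conclude that the substitution impairs IP3R1 inhibition over the tested range, while sparing Bax inhibition on liposomes.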